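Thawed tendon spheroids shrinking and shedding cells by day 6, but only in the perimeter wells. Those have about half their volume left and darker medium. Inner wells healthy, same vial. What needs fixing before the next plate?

Fix evaporation first. Losing half the volume roughly doubles the osmolality, which explains the shrinking, shedding and darker medium. Healthy inner wells clear the vial and thaw.

For the next plate:

- Use only the inner 60 wells of a 96-well plate, and fill the perimeter with 200 µL of sterile PBS or water, topping up as needed.
- Give each spheroid 150 to 200 µL and change half every two to three days.
- Fill the incubator water pan and check the door seal, since this much loss suggests poor humidity.
- Keep the plate away from the door and fan, with its lid properly seated.

Before using another vial, incubate a mock plate with this layout for three days and compare volumes in its corner and central medium wells. Aim for less than about 5% loss between feeds. If it loses more, use a low-evaporation lid or put the plate in a loosely covered box with a dish of sterile water. Those are also your best options if you need all 96 wells.

Exclude the damaged spheroids even if they perk up after feeding. Check volumes in the next ring inward before using those, and replace most of the medium in any that are low, because topping up with medium leaves the excess salt behind.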